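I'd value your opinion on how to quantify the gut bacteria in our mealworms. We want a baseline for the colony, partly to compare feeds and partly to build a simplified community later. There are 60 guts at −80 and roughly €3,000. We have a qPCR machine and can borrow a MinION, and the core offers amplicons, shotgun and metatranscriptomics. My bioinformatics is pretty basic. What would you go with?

I'd go with DNA-based 16S amplicons from the core for all 60 guts, plus total 16S qPCR in house. Together they give composition and bacterial load, so you can tell whether a group really increased or its neighbours declined.

Weigh the guts and extract with a bead-beating kit, randomising feeds across batches. Include blanks, a mock community and samples of each feed. Request around 30,000 reads per sample and a finished variant table with taxonomy, which you can explore in MicrobiomeAnalyst without coding. Budget roughly €1,800 for sequencing and €700 for extraction and qPCR, subject to quotes.

Pilot six samples first, because cereal chloroplast and mitochondrial DNA can swamp reads and inflate qPCR totals. If so, ask for primers that discriminate against plant DNA. Run qPCR in triplicate with a standard curve, check a tenfold dilution for inhibition, and report copies per gut. When comparing feeds, the rearing box is your replicate.

Shotgun sequencing is better for gene content, but would spend much of your money on host DNA, and metatranscriptomics is premature. Save the MinION for identifying isolates. Culture those from fresh larvae, since freezing without glycerol reduces recovery, and favour taxa common across boxes. Spiroplasma may dominate your reads, but don't expect it on ordinary plates.

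Take the community's starting ratios from the DNA profile. RNA profiles also reflect ribosomes per cell, so copying them can oversupply one strain and harm larvae. This may not hold in mealworms, and DNA has biases too, so check survival and weight against germ-free larvae and larvae given the natural community.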